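One measurement cannot separate two things that happen to agree on it. Put beet pigment genes into Nicotiana leaves, omitting the sugar-transferring enzyme, and you get a violet product with betanin's mass and absorbance. Its chromatographic retention points instead to an isomer, gomphrenin I, probably finished by one of the plant's own enzymes.

Or watch a drug separate from solution. One Raman band matches the melt, so you call it amorphous, although a second crystal form can put a band in precisely that spot. Both errors persist until you examine another property.

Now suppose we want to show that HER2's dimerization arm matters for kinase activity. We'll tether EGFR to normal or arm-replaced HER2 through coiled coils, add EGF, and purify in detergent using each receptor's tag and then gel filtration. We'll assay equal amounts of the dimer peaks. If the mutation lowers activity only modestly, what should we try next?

Notice that we've let one coordinate, elution volume, vouch for identity. Like the isomer and the second crystal, an EGFR homodimer passes that test. It would keep working whatever we did to HER2, making the arm seem dispensable.

And it can make up about half the dimers, even after tethering and all that purification. The route is unknown and the evidence limited to kinase-deleted constructs, so our next experiment is to measure composition. Get each pool's EGFR:HER2 molar ratio, R, by calibrated fluorescence. For a mixture of these two dimers, the heterodimer fraction is 2/(R + 1). Then replace EGFR's arm, precursor residues 266–281, with a flexible linker. That disrupts homodimers yet spares HER2 binding and cellular phosphorylation. It should help isolate the heterodimer's contribution, provided we verify the new preparation's ratio.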